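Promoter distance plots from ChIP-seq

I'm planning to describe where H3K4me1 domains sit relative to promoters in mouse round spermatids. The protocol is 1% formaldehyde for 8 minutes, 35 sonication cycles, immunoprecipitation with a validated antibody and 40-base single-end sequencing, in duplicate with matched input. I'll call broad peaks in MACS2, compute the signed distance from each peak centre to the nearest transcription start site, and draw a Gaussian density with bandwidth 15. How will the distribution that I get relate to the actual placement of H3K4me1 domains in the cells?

Let's first ask whether the nucleosome gap could produce two humps for any mark. That gap is roughly 100 to 200 bases, about one sonicated fragment, and broad calling in MACS2 typically links enriched regions across several hundred bases or more. We would usually bridge it, so a mark covering both sides would give one centre near the start site. Humps many hundreds of bases out need a much wider depletion, as occurs where H3K4me3 replaces H3K4me1 at active promoters. That is real placement. Bridging does mean that a central peak need not imply methylation at the start site itself.

Next we ask whether input cancels the technical biases. It shares the fixation, shearing and 40-base mappability of our ChIP, and round spermatids still have nucleosomal chromatin, ahead of protamine replacement. Open promoters may shear and recover somewhat differently, but this should mostly nudge peak edges, with little power to move centres by hundreds of bases.

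Finally, a bandwidth of 15, if measured in bases, is much finer than our positional precision. We may see small wiggles that deserve no interpretation, but it will not displace the main features.

We should therefore get a fair picture of where detectable H3K4me1 domain centres lie, probably with flanking humps from active promoters, some central density from poised ones, and long tails from distal enhancers. Each domain counts once regardless of width or strength, so we should label the plot as a distribution of centres and use a coverage heatmap to show their extent.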